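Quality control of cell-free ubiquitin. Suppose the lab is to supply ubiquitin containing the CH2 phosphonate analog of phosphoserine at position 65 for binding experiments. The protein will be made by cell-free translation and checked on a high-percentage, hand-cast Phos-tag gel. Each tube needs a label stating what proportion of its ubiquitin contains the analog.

1. Obtain serine, phosphoserine and analog ubiquitin standards, because pKa is an unreliable guide to band order. On 8% Wako gels, superfolder GFP with this analog at position 150 does not fall between the other forms. It trails far behind both, even before they resolve. Whether ubiquitin does so on your gel is unproven.
2. Load the standards on two identical gels. Stop one early, initially trying 25 mA for 100–120 minutes while keeping this small protein on the gel. Run the other until serine and phosphoserine separate. This locates the analog and reveals any broadening.
3. Verify the analog residue by tandem mass spectrometry, since a shift alone does not establish identity.
4. If the early gel puts the analog well above both other forms, use that timing for batches. Leave serine and phosphoserine merged, as both count as protein without analog. If it does not, choose conditions that isolate the analog standard.
5. Divide the intensity of the band matching that standard by the sum of all full-length ubiquitin bands, and write this fraction on the tube.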